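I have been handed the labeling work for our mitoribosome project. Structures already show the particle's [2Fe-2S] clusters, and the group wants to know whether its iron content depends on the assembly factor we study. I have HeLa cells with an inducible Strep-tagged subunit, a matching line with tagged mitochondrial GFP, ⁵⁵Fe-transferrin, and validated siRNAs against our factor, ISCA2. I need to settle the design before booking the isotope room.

The usual approach is to deplete the factor and look for fewer counts on the resin, and its flaw appears when that factor belongs to the core machinery. Without ISCU2, for instance, cells sense iron starvation and overload their mitochondria, so stray iron can mask cluster loss. That would push me toward depleting the ligating subunits instead.

However, my target is ISCA2. It acts late, and its depletion avoids that overload, so I will go ahead with the ordinary knockdown.

I will treat both lines with control or ISCA2 siRNA, label them, induce the baits, and purify in parallel. For each sample I will divide resin counts by milligrams of input protein, taking the GFP line as background. Blots will show depletion and recovery of the particle. Experience with these assays varies between labs, so I will also verify that lysate ⁵⁵Fe per milligram stays similar.

A drop will mean that labeling depends on ISCA2. It will not imply a [4Fe-4S] cluster, since mitoribosome assembly probably needs late factors indirectly, through METTL17.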